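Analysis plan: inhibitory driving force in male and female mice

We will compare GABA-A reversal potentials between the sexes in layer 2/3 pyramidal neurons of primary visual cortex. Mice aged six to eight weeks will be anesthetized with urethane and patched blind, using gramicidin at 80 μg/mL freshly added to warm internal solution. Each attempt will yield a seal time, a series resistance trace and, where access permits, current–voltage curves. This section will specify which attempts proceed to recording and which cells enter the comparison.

The important detail is the use of fresh, warm 80 μg/mL gramicidin in these neurons in vivo. Under these conditions, successful patches reach roughly 50 MΩ within 10 minutes of sealing. Practical experience suggests that those still above 100 MΩ do not become usable, so the 30–60 minute allowance familiar from slices would probably waste 20–50 minutes per failure. We will therefore decide on each seal at 10 minutes.

Immediately before recording, internal solution (141 mM KCl, 9 mM NaCl, 10 mM HEPES) will be warmed to 37 °C and gramicidin A added from a 4 mg/mL DMSO stock. It will be vortexed for 40 seconds, sonicated for 20 seconds and back-filled.

Timing will start at gigaseal formation. Recording will begin when series resistance is stable below 100 MΩ. A patch that is below this value at 10 minutes but still falling will be allowed to settle. One that remains above it will be ended and a new pipette used. The same rule will apply to both sexes.

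A rapid fall in resistance will not be grounds for exclusion. Intact cells are expected to reverse near −80 mV, and a sudden, sustained shift toward 0 mV will be classed as rupture and the cell excluded. Every attempt will be logged with its duration and outcome. If most seals fail to perforate, the solution will be remade.

The timing derives from a single setup, and the cutoff has not been shown to outperform a longer wait. Usable patches could appear fast because slow ones are abandoned or lost before maturing. With a mix that is giving fast patches, we will therefore use spare approved session time to follow about ten slow seals for up to an hour, counting lost or ruptured patches as failures. This check can detect only a large benefit and cannot explain the speed of perforation.

If the extra waiting produces more usable cells per hour than restarting, we will extend the cutoff for both groups. Otherwise, it will remain at 10 minutes.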